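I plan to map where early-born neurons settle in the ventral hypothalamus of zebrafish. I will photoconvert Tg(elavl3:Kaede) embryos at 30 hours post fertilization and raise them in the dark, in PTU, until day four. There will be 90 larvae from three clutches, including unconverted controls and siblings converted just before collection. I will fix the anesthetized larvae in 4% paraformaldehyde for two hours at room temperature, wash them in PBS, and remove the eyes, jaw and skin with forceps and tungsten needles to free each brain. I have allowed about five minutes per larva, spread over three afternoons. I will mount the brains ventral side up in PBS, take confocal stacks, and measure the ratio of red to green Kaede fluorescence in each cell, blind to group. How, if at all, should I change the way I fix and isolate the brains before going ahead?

Kaede has to keep both colors through fixation, and two hours in 4% paraformaldehyde followed by PBS is gentle enough that I expect it to. There is no methanol, clearing or heating to denature it. Fixation may dim red and green unequally, but the siblings converted just before collection get the same treatment and will show what a freshly converted cell looks like afterward. Early-born neurons will keep making green protein for nearly three days, so I should judge them by red signal above the unconverted baseline, without expecting them to match those siblings.

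The dissecting lamp deserves a thought, since fixed Kaede can still convert and a difficult brain will spend longer under it than an easy one. Conversion needs violet or ultraviolet light, though, and five minutes of ordinary illumination should deliver very little. My unconverted larvae go under the same lamp, so any appreciable reddening would show up in them.

Removing the jaw brings the needles close to the ventral hypothalamus, and I could lose superficial cells. But the brains should be firm enough to handle, and a tear should be visible in the green channel when I image that surface. Leaving the head intact would mean imaging through jaw and cartilage, which scatter green and red light differently and would make the ratio more dependent on depth. Dissection is worth that small risk. Mounting in PBS also avoids shrinkage that might shift the positions I want to map.

Ninety larvae at five minutes each comes to seven and a half hours, or two and a half per afternoon, which is manageable. The last brains will have waited two days longer in PBS than the first, and my hands will probably be better by then. I expect little change in fluorescence during cold, dark storage. It would matter mainly if I worked through one group or clutch per afternoon, because blind scoring could not undo that.

I am fairly confident that the fixation and isolation are right as they stand. I will go ahead unchanged, with each afternoon's thirty larvae drawn evenly from all groups and clutches.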